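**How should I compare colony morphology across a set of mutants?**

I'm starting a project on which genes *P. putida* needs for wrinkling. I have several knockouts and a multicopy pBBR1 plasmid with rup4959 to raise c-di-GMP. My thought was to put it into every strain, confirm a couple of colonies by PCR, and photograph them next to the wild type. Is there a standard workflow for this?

**Best answer**

The choice that matters most is how the plasmid gets in. Use triparental mating, even if you already have purified DNA. There is a report of electroporation rearranging rup4959 pBBR1 plasmids that conjugation transferred intact. Your PCR could miss this, because a damaged plasmid can keep both the amplified region and its marker. You would see smooth colonies and blame the knockout.

Start overnights, with the appropriate antibiotics, of your recipient (30°C), an *E. coli* donor carrying the construct (37°C), and a helper carrying pRK600 (37°C). Do wild-type and empty-vector matings too. Next day, mix roughly 0.75 mL of each partner, spin down, wash, and resuspend in 50 µL LB. Drop this onto a 0.45 µm filter on antibiotic-free LB agar and give it a night at 30°C.

Shake the cells off into 10 mL M9 buffer. Plate a dilution series on LB containing 100 µg/mL nitrofurantoin to kill the *E. coli*, plus 50–100 µg/mL gentamicin or 25 µg/mL kanamycin to match your plasmid. Don't substitute chloramphenicol, since the helper resists it. Make sure none of the three parents grows on these plates.

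A couple of colonies is too few, as some backgrounds give more than one type. Streak at least 50 per strain on selective LB, wait 48 hours at 30°C, and use a stereomicroscope. Write down the proportions and keep each type.

If something is smooth, extract its plasmid and compare it with your original by digest or full sequencing. Then grow the strain without selection, find a sensitive colony, and confirm by extraction that the plasmid is gone. Mate it back in and score 50 more. If they all wrinkle, suspect the first plasmid. If they stay smooth, suspect the chromosome, and complement before naming the gene.

The warning rests on one lab's qualitative observation of two plasmids with the same insert. Your digests will show whether your own clones are affected.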